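Mutate HIV's integrase so that it can't bind RNA, see malformed particles, and you might announce that RNA binding drives maturation. You'd be overreaching. The same residues bind a host protein, INI1, and the mutants lose both partners, so you've shown only that the surface matters.

Now take the scaffold protein TKS5. A double mutation in its lipid-binding domain keeps it off endosomes, so lipids seem indispensable. But one of the two substitutions breaks association with a membrane protein, and that does most of the damage. In both cases, two losses get billed to one function.

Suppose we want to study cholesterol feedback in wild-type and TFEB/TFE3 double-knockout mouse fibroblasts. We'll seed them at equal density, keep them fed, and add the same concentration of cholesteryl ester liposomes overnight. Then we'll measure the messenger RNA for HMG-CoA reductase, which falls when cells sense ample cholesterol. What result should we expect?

Again we're questioning one function by removing something that may serve several, and whatever depends on it can fail together. Sensing is our RNA binding or lipid binding. The overlooked partner is uptake. So the message may well fall less in the knockout, and we'd diagnose faulty sensing in cells with little extra cholesterol to sense.

Even fed, these knockouts can accumulate less dextran and no detectable added cholesterol from liposomes, probably because they drink less medium. Reports conflict, so find out in your own cells.

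Before any PCR, run a dose and time grid, extending higher for the knockout. Wash, measure cholesterol per milligram of protein, and subtract the vehicle value. Pick doses giving matched loads, and plot repression against load. One shared curve would point to delivery, while separate curves would support a role after uptake.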